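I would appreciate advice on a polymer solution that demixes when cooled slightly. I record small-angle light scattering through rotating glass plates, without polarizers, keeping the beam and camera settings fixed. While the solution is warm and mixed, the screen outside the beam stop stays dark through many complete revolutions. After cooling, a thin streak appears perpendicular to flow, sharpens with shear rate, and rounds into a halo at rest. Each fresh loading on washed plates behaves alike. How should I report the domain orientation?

Report micron-scale domains elongated along flow. Streaks need excluding when the glass or optics produce them, in which case they appear at some plate angles even with nothing in the gap that scatters appreciably. Your mixed solution stays dark through entire revolutions, and the streak reproducibly follows demixing and shear, so it belongs to the sample.

Proceed with ordinary, unmasked profiles of intensity against azimuth, using one scattering-vector band beyond the beam stop. Give peak direction and width at each rate. The domains' long axis lies 90° from the peaks.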